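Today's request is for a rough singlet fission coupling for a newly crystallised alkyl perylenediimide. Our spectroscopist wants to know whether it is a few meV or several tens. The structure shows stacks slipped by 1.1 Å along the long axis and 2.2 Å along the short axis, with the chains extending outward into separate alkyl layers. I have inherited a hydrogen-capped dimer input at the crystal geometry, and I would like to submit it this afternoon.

Hydrogen caps would worry me if they deleted chain atoms lying over the neighbour's π core. That tends to happen with about 3 Å of long-axis slip and very little sideways slip. Here the long slip is short, the sideways slip is large, and the chains run off into their own layers. There is no such contact to lose, so I will use the input as it stands.

I will generate the ground, excited singlet, triplet, cation and anion monomer states with CASSCF(8,8). Then I will let both charge-transfer configurations mix with the singlet excitations and, separately, with the triplet pair. That mixing matters most here, as it usually increases the answer around tenfold. The coupling follows from V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), using Hamiltonian elements H and overlap S for the mixed initial and final states.

I will send back values for both the bright and dark excitons, labelled as approximate. That is enough precision for her question, and the job can go in today.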